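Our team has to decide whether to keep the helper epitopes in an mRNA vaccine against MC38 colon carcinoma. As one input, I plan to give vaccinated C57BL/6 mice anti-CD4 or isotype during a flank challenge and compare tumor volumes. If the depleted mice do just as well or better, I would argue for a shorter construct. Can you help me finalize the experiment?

Add unvaccinated mice, challenge them in the same session, and split them between anti-CD4 and isotype on your planned regimen. A depleting antibody can itself slow a tumor, which could make helpful CD4 cells look useless or harmful. The apparent example is anti-CD4 with marrow-homing MOPC315 myeloma in vaccinated BALB/c mice, and your model may or may not behave similarly.

If the unvaccinated tumors lag under anti-CD4, try taking the antibody out of the experiment. Purify T cells from vaccinated donors, sort the CD4 cells out of half, and put the two preparations into different naive recipients before challenge.

Is this certain to settle the matter? You can rely on slower growth in the unvaccinated comparison as a sign that lost protection could be hidden. You can also trust a clear loss of protection after depletion. The comparison is blind, however, to effects that emerge only with vaccination. The transfer is merely worth attempting, so check in a small pilot that the complete preparation protects.

Keep the helper epitopes for now, and count small tumors against them only once an offsetting antibody effect has been ruled out.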